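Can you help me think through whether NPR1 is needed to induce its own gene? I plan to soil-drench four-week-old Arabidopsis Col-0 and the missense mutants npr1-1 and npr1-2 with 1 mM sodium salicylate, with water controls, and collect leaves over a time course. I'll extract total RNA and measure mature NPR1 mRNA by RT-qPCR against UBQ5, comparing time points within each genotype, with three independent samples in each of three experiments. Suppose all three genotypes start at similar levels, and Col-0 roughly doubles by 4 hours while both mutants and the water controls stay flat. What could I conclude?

Let's start with salicylate moving from soil to leaf. Could both mutants simply receive less? We would need a substantial delivery defect in two separate alleles of a signalling gene, under the same drench, which is unlikely. The flat water controls also exclude watering and time of day as causes of the rise.

Next we follow the transcript. Both alleles are missense, so we expect no nonsense-mediated decay, and their similar starting levels show that the message is made and detected. After splicing, it either accumulates or is degraded. We measure that balance, so a doubling could reflect faster synthesis or slower decay, although NPR1's coactivator role favours synthesis.

Finally, we reverse-transcribe and divide by UBQ5. Any constant allele effect on amplification cancels within each genotype. To fake the result, UBQ5 would have to halve only in treated Col-0, which is unlikely and would show as about one extra cycle at equal RNA input.

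We can conclude that functional NPR1 is required for the salicylate-induced rise in its own mRNA over this time course, while basal expression is maintained in these mutants. That supports positive autoregulation. Showing direct transcriptional action would take nascent RNA and promoter occupancy measurements.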